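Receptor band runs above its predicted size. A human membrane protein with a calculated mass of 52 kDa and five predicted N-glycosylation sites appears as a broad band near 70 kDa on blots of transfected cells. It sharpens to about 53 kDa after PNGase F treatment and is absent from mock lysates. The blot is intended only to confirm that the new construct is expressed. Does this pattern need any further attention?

No, this is the expected pattern for a glycosylated membrane protein, and the blot confirms that the construct is expressed. Each N-linked glycan typically adds about 2 to 4 kDa of apparent mass, so five sites can reasonably account for the extra 18 kDa, and variation in glycan processing makes the band broad. Its collapse to about 53 kDa with PNGase F matches the calculated mass within the accuracy of a gel, while its absence from mock lysates ties it to the transfection.

Record it as running near 70 kDa, or about 53 kDa after deglycosylation, and go ahead with the planned experiments.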